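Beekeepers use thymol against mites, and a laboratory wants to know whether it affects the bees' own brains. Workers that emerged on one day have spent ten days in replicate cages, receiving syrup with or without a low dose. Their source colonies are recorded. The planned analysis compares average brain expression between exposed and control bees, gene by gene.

Start with what produces one measurement. By day 8, caged workers of identical age can be nurse-like or forager-like. For one gene, write

log expression = baseline + aT + bS + noise,

where T is 1 for exposed bees and S is 1 for forager-like bees. Subtracting group means gives

expected difference = a + b(p₁ − p₀),

where p₁ and p₀ are the forager-like fractions in the exposed and control samples. These fractions vary widely among cages, and b is nonzero for hundreds of genes. The second term can thus imitate or cancel a. Removing it requires knowing S, and the procedure follows.

1. **Choice requires spares.** Randomly collect more bees than you will sequence, plus source-hive nurses with pollen-filled guts and returning pollen foragers.
2. **State affects anatomy.** Record body and gut weights, and blindly rate hypopharyngeal glands from 1 (degenerated) to 5 (fully developed).
3. **State marks the cuticle.** Keep gutted abdomens at −80°C without washing or homogenizing. Extract for ten minutes in hexane, concentrate to about 100 µL, and spread treatments evenly across gas chromatography–mass spectrometry runs.
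4. **Profiles must be comparable.** Drop failed extractions, non-hydrocarbons, compounds never reaching 0.1%, and compounds detected in under half of every treatment's samples. Express peaks as fractions of total hydrocarbon area.
5. **Similar profiles reveal S.** Apply Ward clustering to Euclidean distances and label clusters from the references. Check Bray–Curtis separation and lower forager-like weights and gland scores, allowing intermediates.
6. **Thymol might change S.** Tabulate state by cage and treatment, then fit a binomial mixed model to all sampled caged bees, with cage nested in colony. If exposure shifts state, the second term contains a real effect, so select randomly and report adjusted and unadjusted estimates.
7. **Otherwise, make p₁ equal p₀.** By a preset rule, balance states, or keep only the commoner one if the other is rare.
8. **Estimate a.** Fit expression ~ treatment + state + batch with the same random effects. Use a hypergeometric test for excess overlap between treatment and state genes.

This benefit rests on reasoning rather than direct testing, so compare your own fits with and without state.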